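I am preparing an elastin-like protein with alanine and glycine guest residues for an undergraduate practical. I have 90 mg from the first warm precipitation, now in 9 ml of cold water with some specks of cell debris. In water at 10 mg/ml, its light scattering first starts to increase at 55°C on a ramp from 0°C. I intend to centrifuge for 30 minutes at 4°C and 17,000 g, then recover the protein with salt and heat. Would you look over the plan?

A scattering curve like yours arises because warming makes the chains associate into particles that scatter much more light than single molecules. The first rise marks the start of aggregation. If that start lies near the cold-spin temperature, as it can for hydrophobic constructs, a long spin takes a growing minority of the product into the pellet. The remedy then is a spin of about 2 minutes, tried before urea, which can suppress the transition needed for collection.

Your rise starts at 55°C under your working conditions, about 50 degrees above the spin. That source of loss is absent, so keep your plan.

1. Mix on ice until the protein has fully dissolved.
2. Centrifuge for the full 30 minutes at 4°C and 17,000 g.
3. Keep the supernatant, which should contain nearly all of the 90 mg.
4. Add your usual salt, heat until cloudy and centrifuge warm.
5. Dissolve the product in cold water and check it on a gel before dividing it up for the class.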